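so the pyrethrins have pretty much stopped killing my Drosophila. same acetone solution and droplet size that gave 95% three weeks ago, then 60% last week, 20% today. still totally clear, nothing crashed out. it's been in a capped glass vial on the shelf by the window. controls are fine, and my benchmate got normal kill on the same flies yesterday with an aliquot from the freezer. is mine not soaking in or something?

Your pyrethrins have almost certainly broken down in the light. They're very sensitive to sunlight and oxidation, and enough UV gets through a window and a clear vial to ruin a solution over a few weeks. The breakdown products can stay dissolved, so a clear solution tells you nothing about potency. Uptake is unlikely to have changed with the same solvent and droplet, and your benchmate's result shows the flies are still susceptible.

Put that vial in the solvent waste and take a freezer aliquot, or make a fresh solution from stock that has been kept cold and dark. If you want confirmation first, run old and fresh side by side at your usual dose with an acetone control, using about three groups of twenty flies each. Fresh should be back near 95%. If it also fails in your hands, check the dilution and whether your applicator is blocked or holding an air bubble.

From now on, keep single-use aliquots at −20 °C in amber or foil-wrapped glass with PTFE-lined caps. Let each reach room temperature before opening so the acetone doesn't pick up water, and make working dilutions on the day. Repeat last week's and today's tests, plus any others run after the vial had been sitting out, since you can't know what dose those flies received.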